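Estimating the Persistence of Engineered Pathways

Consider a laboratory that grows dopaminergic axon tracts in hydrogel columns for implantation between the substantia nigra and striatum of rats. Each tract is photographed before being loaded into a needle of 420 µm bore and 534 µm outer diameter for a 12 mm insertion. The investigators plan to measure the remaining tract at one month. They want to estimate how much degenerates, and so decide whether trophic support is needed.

A simple before-and-after comparison would count surgical crushing as degeneration. An open needle can admit brain as it advances, compacting the tract inside its shell. Neither flush loading nor careful release prevents this, and trophic support would address the wrong cause. The needle should therefore travel closed, inside a breakaway sheath.

1. Cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. This provides a grip above the skull. The needle must have exposed shaft above it.
2. Fuse one end with an electric bag sealer and shorten the seal to 0.5 mm.
3. Cut three slits through the seal along the tubing's axis to vent air and weaken it.
4. Tune the seal in a gel phantom until it withstands insertion yet parts easily when pulled.
5. Load the graft with its deep end toward the tip, and apply the sterile sheath.
6. Incise the dura, advance to full depth, and immobilise the needle.
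7. Draw the sheath up with forceps until the tip breaks through.
8. Brace the plunger on an independent arm and withdraw needle and sheath together.

Establish the starting condition in a few animals euthanised at once. Prepare slabs about 2 mm thick that enclose the trajectory, because thin sections can damage the graft and miss its length. Allow roughly a week for each antibody step, then clear and image by confocal or multiphoton microscopy. Compare with the photographs for separate cell body and axon zones and axons traversing the lumen. Only when these are preserved can later loss reasonably be called degeneration.

The sheath enlarges the track's cross-section by about 65%, and its benefit has not been quantified, which makes this local check essential. Good delivery does not guarantee persistence either. As a rough planning figure, allow for half the grafts lacking full-length axons after a month.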